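An immunologist naturally assumes that an antibody against CD4 removes helper T cells and leaves a transplanted tumour alone. Yet it can slow one mouse myeloma, probably because the tumour also carries CD4, so protective T cells may seem dispensable.

An archaeologist likewise trusts a human lipid profile to identify human faeces. Where dogs lived, such specimens can be rich in dog DNA, possibly because dogs shared people's food, and canine parasites risk being recorded as ours. In both fields, a trusted identifier admits outsiders in a setting where nobody established its exclusivity.

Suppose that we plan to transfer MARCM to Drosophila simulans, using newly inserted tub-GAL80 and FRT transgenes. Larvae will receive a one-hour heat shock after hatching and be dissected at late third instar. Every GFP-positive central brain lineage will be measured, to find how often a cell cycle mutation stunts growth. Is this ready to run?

Not everything green need be mutant. Like CD4 or the lipids, GFP stands for an identity that it reports only indirectly: it shows that GAL80 repression has ended. In D. melanogaster central brain neuroblasts, intact tub-GAL80 often switches off heritably, probably epigenetically, labelling lineages that remain heterozygous. Whether simulans does this needs testing, but if so, normal lineages would enter the mutant tally and penetrance would be underestimated.

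The plan therefore needs two additions. Count clones per lobe in siblings without heat shock, including empty lobes, and ideally in heat-shocked larvae lacking FLP, where labelling cannot reflect leaky recombinase. Then reserve a channel for staining the gene product, assign genotypes blind to growth, analyse only verified mutants, and report how many clones failed.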